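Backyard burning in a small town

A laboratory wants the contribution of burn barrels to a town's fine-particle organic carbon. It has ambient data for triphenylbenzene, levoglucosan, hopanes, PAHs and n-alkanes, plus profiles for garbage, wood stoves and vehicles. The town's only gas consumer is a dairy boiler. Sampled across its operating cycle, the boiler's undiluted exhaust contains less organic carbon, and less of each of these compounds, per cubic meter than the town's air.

An omitted gas source inflates garbage estimates when it supplies an appreciable share of fitted markers, usually PAHs, which the model must then assign elsewhere. Here the exhaust is below ambient levels even before dilution, so the boiler's share of every marker is negligible.

Proceed with the standard chemical mass balance for garbage, wood and vehicles. Find the source carbon amounts that, multiplied by their marker-to-carbon ratios, best reproduce the uncertainty-weighted measurements. After routine residual checks, report garbage carbon as a fraction of the measured total. No gas profile is needed.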